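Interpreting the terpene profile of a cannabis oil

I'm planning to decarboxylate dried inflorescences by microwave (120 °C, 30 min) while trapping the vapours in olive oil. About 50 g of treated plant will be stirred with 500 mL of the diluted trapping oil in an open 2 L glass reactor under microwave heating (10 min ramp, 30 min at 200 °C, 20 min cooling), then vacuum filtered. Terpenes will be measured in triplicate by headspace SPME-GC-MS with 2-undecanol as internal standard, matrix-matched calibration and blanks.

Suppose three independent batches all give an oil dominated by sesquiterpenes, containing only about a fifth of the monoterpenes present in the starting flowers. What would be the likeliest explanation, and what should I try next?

I picture a myrcene molecule leaving the flower at 120 °C and dissolving in the trap. It could slip through, but cool oil holds terpenes well, so I doubt that explains an 80% loss.

Next it spends half an hour at 200 °C in an open vessel, above the roughly 155 to 180 °C boiling points of the main monoterpene hydrocarbons. Dilution in oil prevents outright boiling, but stirring keeps bringing it to the surface, and convection and residual moisture carry it away. I roughly estimate that each exchange of the 1.5 L headspace could remove a tenth, so about fifteen exchanges would suffice. It may also oxidise or isomerise, and warm vacuum filtration offers another exit. Sesquiterpenes, boiling around 250 °C or higher, mostly remain. Calibration cannot restore what has already left.

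I think the monoterpenes are most likely being captured and then driven off during the open 200 °C extraction. I would extract the already decarboxylated plant in plain oil at roughly 60 to 100 °C, covered, checking cannabinoid yield, then cool, filter and blend in the trapping oil last. Comparing monoterpene amounts in the trapping oil, after heating and after filtration would confirm where the loss occurs.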